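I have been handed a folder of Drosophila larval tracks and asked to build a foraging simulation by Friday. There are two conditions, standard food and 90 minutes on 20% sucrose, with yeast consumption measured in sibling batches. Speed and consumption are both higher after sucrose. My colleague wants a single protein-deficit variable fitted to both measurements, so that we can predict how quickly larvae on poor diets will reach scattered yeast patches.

Using one variable assumes that both behaviors have one cause, and the yeast data cannot tell me that. This solution works out to about 0.58 M, which is dehydrating. Larvae treated this way roughly double their water intake, and water alone brings their speed back to about baseline. I could end up fitting thirst and then predicting fast searching on moist, low-protein diets.

What I need most is a rescue for each output. I will request sucrose-treated larvae given 15 minutes on water, with time-matched fed and continuous-sucrose groups, all scored for speed, drinking and yeast intake. Washes must be short and equal so that nobody rehydrates them accidentally.

I will assign the continuous-sucrose speed minus the rescued speed to a provisional water term. Rescued minus fed may be nutritional, though sugar could contribute too. For appetite, I also want complete food with 20% sucrose, where normal yeast intake would support a protein term.

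If nothing arrives by Friday, I will model appetite separately and state that the speed increase may reflect thirst, protein hunger or both. I will not extrapolate it to other diets.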